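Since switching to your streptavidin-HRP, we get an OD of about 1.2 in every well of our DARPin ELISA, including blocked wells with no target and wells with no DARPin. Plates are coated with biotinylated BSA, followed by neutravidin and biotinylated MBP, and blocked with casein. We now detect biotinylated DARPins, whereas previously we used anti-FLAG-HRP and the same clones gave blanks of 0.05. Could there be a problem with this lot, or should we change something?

The lot is very unlikely to be at fault. Streptavidin-HRP is almost certainly binding unoccupied biotins on your biotinylated BSA, which is in every well, and any spare biotins on the MBP. Anti-FLAG-HRP could not see these, which explains your earlier clean blanks. Your biotinylated DARPins can also bind free neutravidin sites regardless of their specificity, so the format needs changing.

To confirm this, run the following in duplicate without DARPin, adding streptavidin-HRP to each:

1. Block uncoated wells with biotin-free BSA.
2. Block uncoated wells with your casein.
3. Coat wells with biotinylated BSA and block with biotin-free BSA.

A high signal only in the third pair confirms the coating as the source. Signal in the second suggests that your casein contributes biotin too, so replace it with biotin-free BSA.

The simplest fix is to return to anti-FLAG-HRP, provided your DARPins still carry the tag. Use unbiotinylated DARPins if you have them. Otherwise, add 10 to 50 µM free biotin for 15 minutes after loading the MBP, and keep it in the DARPin diluent to stop direct capture. Free biotin will not rescue streptavidin detection, because the biotins on the BSA remain exposed.

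If you need streptavidin detection, make the DARPin the only biotinylated component:

1. Coat unbiotinylated MBP directly at 2 to 5 µg/mL in PBS overnight at 4°C.
2. Block for an hour with 1 to 2% biotin-free BSA.
3. Add DARPins for an hour, starting at 10 to 100 nM, and wash three times with PBS containing 0.05% Tween 20.
4. Add streptavidin-HRP at the datasheet dilution for 30 minutes, wash five times and develop.

If direct coating weakens binding, capture the MBP with an unbiotinylated anti-MBP antibody instead. Blanks should return to about 0.1 or below. If the uncoated, BSA-blocked wells stay high even with fivefold less conjugate, send us the lot number, dilution and readings so we can investigate.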